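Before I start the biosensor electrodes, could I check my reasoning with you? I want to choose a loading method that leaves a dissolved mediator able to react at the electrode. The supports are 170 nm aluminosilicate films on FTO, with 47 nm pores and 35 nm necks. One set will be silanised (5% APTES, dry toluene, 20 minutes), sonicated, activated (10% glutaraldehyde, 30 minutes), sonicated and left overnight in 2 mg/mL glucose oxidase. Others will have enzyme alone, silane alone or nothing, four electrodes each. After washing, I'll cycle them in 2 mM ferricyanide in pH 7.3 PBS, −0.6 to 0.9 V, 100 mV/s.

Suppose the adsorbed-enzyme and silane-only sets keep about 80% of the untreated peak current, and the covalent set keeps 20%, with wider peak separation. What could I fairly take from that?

The fall to 20% could reflect crosslinked material obstructing the pores, or an insulating layer on the FTO beneath them. Glucose oxidase is roughly 8 nm across, so a single layer would leave about 19 nm of a 35 nm neck open, and blockage would need aggregates or multilayers. Silane alone costs little current, but adding glutaraldehyde and enzyme could passivate the pore floors, and wider peak separation fits either explanation. That ambiguity matters for assigning a mechanism, but both mean that the mediator reacts less readily, which is the criterion being tested.

Repulsion of ferricyanide by the negatively charged enzyme is another possibility. However, PBS screens charge within roughly 1 nm, so it cannot exclude the mediator from open pores this wide, though it could slow reaction at a coated surface.

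The fair reading is that this covalent procedure substantially hinders the ferricyanide reaction, while adsorption largely preserves it. The loss arises from the glutaraldehyde and enzyme steps on the silanised film, since neither silane nor enzyme alone reproduces it. Adsorption is therefore the better choice for mediator access. How much active enzyme it retains is a separate question, which a glucose response after washing would answer.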